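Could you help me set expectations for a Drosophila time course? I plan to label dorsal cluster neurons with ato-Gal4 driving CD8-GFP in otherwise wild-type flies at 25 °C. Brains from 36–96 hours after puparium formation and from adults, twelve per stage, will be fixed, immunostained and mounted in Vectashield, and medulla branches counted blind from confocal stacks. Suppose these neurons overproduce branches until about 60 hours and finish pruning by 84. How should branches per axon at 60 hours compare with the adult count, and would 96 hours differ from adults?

The count at any stage reflects branches added minus branches removed. If addition dominates until about 60 hours and pruning ends by 84, the curve should rise, fall and then level off. At 25 °C, flies eclose at roughly 100 hours, so a 96-hour brain is nearly adult and about twelve hours past the end of pruning.

One concern is that CD8-GFP, as an extra membrane protein, could alter branching or misrepresent it. Very strong expression can disturb fine processes, but ordinary levels are generally well tolerated, and the same label is present at every stage. To create a false peak, it would have to induce branches specifically in mid-pupal life, or fade enough afterwards to hide a substantial share of them. Membrane targeting, the stability of the protein and antibody amplification all favour continued detection of thin branches, so neither is likely.

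A second concern is that immature branches are fine and crowded, and some may be lost in fixation or merged in the images. This would mainly lower the 60-hour count, and it would have to hide nearly the whole excess to erase the difference. Only about a dozen of these axons reach each medulla, and they are fairly well spaced, so tracing through the stacks with one minimum branch length should limit this to a modest underestimate.

Branches per axon should therefore be at or near their maximum at 60 hours and clearly exceed the adult count, declining to the adult level by about 84 hours. The timing alone does not fix the size of the excess, although pruning half the branches, for example, would give a twofold difference. The 96-hour count should be essentially the same as the adult count, even if terminal shape and synapses are still maturing.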